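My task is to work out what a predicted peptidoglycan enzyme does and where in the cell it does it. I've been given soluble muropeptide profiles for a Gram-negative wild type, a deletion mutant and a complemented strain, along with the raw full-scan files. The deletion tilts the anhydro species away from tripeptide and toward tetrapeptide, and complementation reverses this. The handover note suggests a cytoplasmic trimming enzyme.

I should measure the nucleotide precursors, examine the wall and block fragment import before naming any enzyme. The soluble pool starts out with whatever stems the wall contained. A periplasmic L,D-transpeptidase creates tripeptide stems there, so its absence can look just like the absence of a cytoplasmic L,D-carboxypeptidase. Putting the gene back would repair either defect.

The precursors come first because they may already be in my files. Without the carboxypeptidase, Mpl receives untrimmed peptide, and I would expect plenty of UDP-MurNAc-tetrapeptide alongside diminished UDP-MurNAc-pentapeptide. Without the transpeptidase, trimming continues and the tetrapeptide precursor should stay undetectable.

Next I need muramidase-digested sacculi. Depleted 3-3 links, tripeptide stems and glycine-exchanged stems would tell me it is a transpeptidase, especially if side walls also stain weakly with a fluorescent D-amino acid. Preserved staining and extra 3-3 links in a less cross-linked wall would fit the carboxypeptidase. For total cross-linking, I'll add the molar percentage of dimers to twice that of trimers and three times that of tetramers.

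Then I'll remove ampG from the wild type and the mutant, keeping supernatants as well as cells. The anhydromuropeptides left will essentially never have met a cytoplasmic enzyme. If the handover note is right, the two strains should now match in anhydro-tetrapeptide, and the double mutant's UDP-tetrapeptide should be lower than its UDP-pentapeptide, though some may remain. If the fragments still differ, the protein probably works before uptake.

Last, I want direct support for place and chemistry. I'll look for a signal peptide and localize a fluorescent fusion, provided it is uncleaved and rescues the mutant. Tested next to a known carboxypeptidase, the purified protein should shorten disaccharide-tetrapeptide to tripeptide and spare pentapeptide if it shares that activity.

The basis for these patterns is narrow, so I won't impose cutoffs. If the tests conflict, I'll search for additional transpeptidases or periplasmic carboxypeptidases and check whether this Mpl uses tetrapeptides.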